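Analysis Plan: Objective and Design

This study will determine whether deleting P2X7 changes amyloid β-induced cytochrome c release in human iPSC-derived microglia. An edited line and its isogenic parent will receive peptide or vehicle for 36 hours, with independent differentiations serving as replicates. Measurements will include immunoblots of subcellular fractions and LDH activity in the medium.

Cytosolic signal arises from the balance between cytochrome c entering from mitochondria and being removed. Microglia appear to remove some in microvesicles, whose loading depends on P2X7. Unequal export could thus diminish or reverse a genotype difference measured in cytosol. The primary outcome will therefore be mitochondrial loss relative to each line's own vehicle control.

Medium will be retained from all wells irrespective of LDH, which cannot exclude vesicular export. Cells recovered at 800 × g for 10 minutes at 4°C will join the adherent harvest. The supernatant will be centrifuged at 10,000 × g for 30 minutes, and the vesicle lysate will receive 1 µg of carbonic anhydrase as an external loading standard.

Cells will be counted and fractionated, with digitonin titrated for each line. Cytochrome c will be blotted in known cell equivalents of mitochondria (M), cytosol (C) and vesicles (V). Total vesicle protein will not substitute for V, because similar amounts of vesicles can carry very different cargo.

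M will be divided by VDAC, once its stability under treatment is verified, to give m. Loss will be calculated for each line in each differentiation:

L = 100 × (1 − m_peptide/m_vehicle)

We will report L(parent) − L(edited) in percentage points, with a 95% confidence interval across differentiations, accompanied by C and V.

Because degradation and reduced synthesis also deplete M, recovery will be assessed at equal cell equivalents. If the total is conserved, the treatment-induced change in (C + V)/(M + C + V) should order the lines as L does. Incomplete recovery will prompt an assay of the residual medium, and L will be termed net depletion.

Support for export is semiquantitative and may not generalize to these cells. Vesicle pellets will be probed for mitochondrial markers, since apoptotic bodies and mitochondria can sediment with them. C/(C + M) will be accepted only if extracellular cytochrome c is negligible in all four groups.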